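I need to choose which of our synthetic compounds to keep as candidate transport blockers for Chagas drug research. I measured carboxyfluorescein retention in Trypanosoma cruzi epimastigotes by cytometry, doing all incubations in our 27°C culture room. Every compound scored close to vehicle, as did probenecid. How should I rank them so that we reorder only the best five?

Rerun loading and efflux at 37°C, with a parallel 27°C plate, before ranking anything. At growth temperature, real blockers can look inactive, probably because vehicle cells export dye slowly, so you could be ranking noise. Allow 30 minutes for each stage, with compounds present throughout, and include 7.5 mM probenecid and 200 µM MK-571 as references. Once these separate clearly from vehicle, rank by treated median fluorescence divided by the same-temperature vehicle median. Exclude effects explained by cell death or unequal loading. Inspect both plates, because warming does not help every treatment.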